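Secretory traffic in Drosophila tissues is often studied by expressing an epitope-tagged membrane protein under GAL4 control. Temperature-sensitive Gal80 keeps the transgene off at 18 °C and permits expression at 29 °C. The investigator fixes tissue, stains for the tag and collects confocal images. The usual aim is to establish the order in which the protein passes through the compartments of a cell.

Although six hours might seem the minimum useful induction, two can suffice. Expression then appears in scattered single cells, and newly made Notch still occupies perinuclear endoplasmic reticulum puncta. This sparse onset provides a single-cell pulse-chase, an opportunity lost with prolonged warming.

Warm for two hours, fix one sample, and chase the others at 18 °C. Search the driver's domain with high-magnification, full-depth stacks, confirming the starting compartment with Calnexin. Because the evidence is qualitative and limited to wing disc Notch, recalibrate elsewhere until labelled cells are visible but separate.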